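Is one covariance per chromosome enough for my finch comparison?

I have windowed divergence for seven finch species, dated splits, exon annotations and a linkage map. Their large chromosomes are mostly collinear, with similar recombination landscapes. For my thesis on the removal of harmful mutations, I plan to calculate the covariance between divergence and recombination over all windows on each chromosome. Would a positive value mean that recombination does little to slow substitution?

Chromosome ends often combine heavy recombination with slightly faster substitution, probably partly through GC-biased gene conversion. An excess of a few percent can make the overall covariance positive while the interior covariance is negative, so your single number could hide the effect you want.

Look for terminal upturns in divergence that grow in older pairs. If the fast regions lie elsewhere, trimming the ends is inappropriate. Otherwise, calculate every covariance twice, using all windows and then only the middle half, and graph each series against split time, T. With divergence d, recombination r and substitution rate k:

Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r).

Interior values that fall further below zero with time point to slower substitution in windows that recombine more. That fits more efficient purifying selection, although mutation rate variation remains possible.

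Shift the boundaries, examine exon density and GC content as explanations, and get intervals by resampling identical blocks across pairs. Evidence for the reversal is mixed, so test each finch chromosome and present both series.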